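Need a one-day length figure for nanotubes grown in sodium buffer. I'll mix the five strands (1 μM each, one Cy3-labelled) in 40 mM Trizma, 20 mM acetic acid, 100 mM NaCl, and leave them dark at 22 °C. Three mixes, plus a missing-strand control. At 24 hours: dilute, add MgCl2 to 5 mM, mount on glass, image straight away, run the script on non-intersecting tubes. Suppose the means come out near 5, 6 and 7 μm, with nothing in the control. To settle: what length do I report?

The step that could change your tubes after the 24 hours is the magnesium addition, since it strengthens tile contacts as well as sticking DNA to glass. To shift a 6 μm mean appreciably, though, it would have to add around a micrometre per tube or join a sizeable fraction of them within minutes. After a day, much of the free tile pool should be used up, and you dilute first, which slows both growth and joining. Adsorption restricts encounters further, so with immediate imaging I would expect little change.

Excluding intersecting tubes favours shorter ones, because long tubes cross more often. That would matter in crowded fields, but at a dilution where most tubes lie separately it should be smaller than your spread between mixes. The empty missing-strand control supports the objects being assembled tubes rather than aggregates of labelled strand.

Report a mean length of about 6 μm, or 6 ± 1 μm as the mean and standard deviation of three independent mixes, after 24 hours at 22 °C in Tris-acetate with 100 mM NaCl. State that you measured optically resolved, non-intersecting tubes immediately after dilution and mounting with 5 mM MgCl2.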